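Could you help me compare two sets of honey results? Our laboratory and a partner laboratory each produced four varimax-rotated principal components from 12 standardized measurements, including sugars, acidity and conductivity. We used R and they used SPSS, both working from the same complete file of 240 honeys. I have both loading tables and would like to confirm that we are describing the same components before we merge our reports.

Tucker congruence will do this job. It becomes misleading when PCAs come from different samples, because each absorbs different noise and may mix shared with group-specific components. In that case, you would fit the groups jointly and see how much fit equal loadings cost. Your tables come from one file, so the noise is identical and there are no group-specific components.

1. Put the variables in the same order in both tables.
2. For every column a in yours and b in theirs, compute φ = aᵀb/√(aᵀa·bᵀb).
3. Pair the columns by largest absolute congruence and reverse signs where needed, since order and sign are arbitrary.
4. Apply the customary .95 threshold, expecting values very close to 1.

If a pair falls short, take the discrepancy seriously. Rotate one table toward the other by orthogonal Procrustes rotation. If they now coincide, look at rotation settings such as Kaiser normalization. If they still differ, check the scaling, excluded rows and extraction method. Once all four pairs agree, go ahead and merge the reports.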